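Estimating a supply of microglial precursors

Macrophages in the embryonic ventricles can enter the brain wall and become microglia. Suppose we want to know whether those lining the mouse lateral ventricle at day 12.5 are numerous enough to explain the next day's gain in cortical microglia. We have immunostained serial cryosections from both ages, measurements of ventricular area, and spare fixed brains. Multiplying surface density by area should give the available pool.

Cells perched on the ventricular lining have no tissue around them, so they come loose during processing, even in mounted cryosections. The calculated pool would therefore be too small. Measure density afresh by setting the spare brains, unopened, in agarose and cutting 500 µm vibratome slices. Crucially, embed each slice again before staining: drip agarose over it, add a coverslip, and lift this once the gel sets. Stain for CD206, Iba1 and ZO-1, count attached cells per area away from the cuts, and multiply by ventricular area. Validation is limited, so inspect for bald patches and clumps first.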